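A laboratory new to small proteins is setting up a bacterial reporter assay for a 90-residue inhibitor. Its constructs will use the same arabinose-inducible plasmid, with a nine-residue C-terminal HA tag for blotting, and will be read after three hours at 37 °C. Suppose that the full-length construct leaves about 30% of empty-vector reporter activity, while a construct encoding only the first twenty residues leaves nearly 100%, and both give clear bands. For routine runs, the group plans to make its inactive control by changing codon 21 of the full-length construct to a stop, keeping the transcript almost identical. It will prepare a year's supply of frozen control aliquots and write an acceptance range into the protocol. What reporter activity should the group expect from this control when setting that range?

Isn't the answer simply nearly 100%? That would follow if the new control made the same product as the short construct already tested. The plasmid, induction time and temperature match, and the clear band argues against that fragment having looked inactive merely because it was absent.

But is the product the same? No. The tested fragment carries twenty inhibitor residues followed by nine HA residues. A stop at codon 21 of the full-length construct ends translation before the tag, giving a bare twenty-residue peptide whose activity has never been measured.

Could that matter? The tag is a substantial part of such a short molecule, adds acidic and aromatic residues, and replaces the free carboxyl group at residue twenty. If the inhibitory element lies in the first twenty residues, an adjacent tag might have masked it. Doesn't the active, tagged full-length protein exclude that? It does not, because there the tag is far along the chain from this region. Alternatively, the bare peptide may be inactive or quickly degraded, which would give the hoped-for result.

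What about the retained downstream sequence? Stop-codon readthrough is usually low in a nonsuppressor strain, and internal initiation would need a suitable start site. I consider both less concerning, and a direct activity measurement would include their effects. Could a blot settle matters instead? No, since the intended product has no HA tag.

What, then, would I write into the protocol? I would enter no range yet. Near 100% is my best guess, held with only moderate confidence, and substantial inhibition remains possible. Before freezing the year's supply, I would run the actual stop mutant beside empty vector and the full-length construct, using independent cultures on three days. If it matches empty vector, those measurements set the provisional range. If it inhibits, it cannot serve as the inactive control, and I would move the stop to the beginning of the coding sequence and retest.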